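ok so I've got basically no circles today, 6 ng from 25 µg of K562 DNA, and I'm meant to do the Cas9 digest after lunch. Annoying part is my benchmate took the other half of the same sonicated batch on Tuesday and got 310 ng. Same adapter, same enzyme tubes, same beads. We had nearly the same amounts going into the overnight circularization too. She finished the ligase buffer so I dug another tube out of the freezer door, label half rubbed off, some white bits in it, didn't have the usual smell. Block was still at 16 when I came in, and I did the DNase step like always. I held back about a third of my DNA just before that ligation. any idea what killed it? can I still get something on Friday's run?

My bet is the ligase buffer. No smell suggests oxidized DTT, and an old tube from the freezer door may have lost its ATP too. Unligated DNA stays linear, so the DNase eats it. White bits alone can be normal, but that tube might not even be ligase buffer.

Friday is still plausible. Skip today's digest and ligate your reserve overnight at 16 °C with fresh T4 ligase buffer, warmed and vortexed until clear. Scale the volume to keep your usual DNA concentration, about 5 ng/µl or less, which favors circles. Check that the reserve has had USER and PNK, and if the suspect buffer went into that step too, repeat it with fresh buffer. Then do the DNase, cleanup and Qubit in the morning, and allow about a day for cleavage, library prep and quantification.

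Your reserve is half what you just ligated, so expect roughly 100 to 150 ng if it behaves like hers. That's short of the usual 250 ng, so ask whether she has spare circles, which could even let you digest today. Otherwise, run your priority guide and a no-Cas9 control at reduced input, accepting that you may miss weak sites.

Bin the mystery tube and freeze the new buffer in single-use aliquots.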